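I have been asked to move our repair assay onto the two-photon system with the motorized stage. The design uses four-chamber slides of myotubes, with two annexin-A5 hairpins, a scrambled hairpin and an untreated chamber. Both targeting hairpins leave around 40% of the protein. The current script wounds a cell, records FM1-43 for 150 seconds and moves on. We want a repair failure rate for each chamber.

My script needs a return visit. At this depletion, half the recordings could be impossible to call, so I'll use gridded glass, photograph every numbered target, and revisit it one hour after injury. My readout will be vanished targets divided by all wounded targets, with empty positions counted as losses. I'll also start differentiation eight hours before adding hairpins, since losing annexin can prevent fusion. Labs disagree on how well this works, so I must confirm that uninjured cells stay attached and that clear dye failures predict disappearance.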